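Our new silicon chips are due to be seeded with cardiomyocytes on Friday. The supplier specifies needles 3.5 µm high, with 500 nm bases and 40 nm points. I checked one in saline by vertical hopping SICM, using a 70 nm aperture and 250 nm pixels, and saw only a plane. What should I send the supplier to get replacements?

Hold off, because good needles could give that image. Their sides are about 4° from vertical and block almost no current, while their points slip between pixels. The pipette therefore stops near the floor.

Image again with the pipette and hop direction about 33° above the chip, so that the sides can trigger a stop. Keep hops above height/sin 33°, roughly 6.4 µm, and look for regularly spaced steps. Experience with this is limited, so confirm your settings on an array verified by electron microscopy and recheck it for damage.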